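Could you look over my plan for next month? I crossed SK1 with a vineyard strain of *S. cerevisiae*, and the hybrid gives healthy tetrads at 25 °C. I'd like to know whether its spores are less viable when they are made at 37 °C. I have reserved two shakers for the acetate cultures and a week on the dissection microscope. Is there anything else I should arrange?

Arrange incubator space for sporulation plates, and make those your main experiment. Close to a strain's heat limit, shaken acetate can yield almost nothing even when agar yields abundant asci. SK1 hybrids often sporulate on plates at 37 °C, but there is little direct evidence comparing methods in hybrids. Pilot both and judge by tetrad yield before settling for a cooler treatment.

Start three separate colonies in 5 mL YPD each, overnight at 30 °C, with no acetate pregrowth. After a gentle two-minute spin, suspend each pellet in 450 µL sterile water. Put 150 µL on each plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Leave one set at 37 °C and another at 25 °C for ten days, so that your control shares the method.

Collect a quarter of each lawn in 1 mL water and score it within three days. Count at least 200 cells twice, noting spores per ascus, then dissect roughly 24 tetrads per condition for a first viability estimate. Report incomplete asci too, since your dissections will miss them.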